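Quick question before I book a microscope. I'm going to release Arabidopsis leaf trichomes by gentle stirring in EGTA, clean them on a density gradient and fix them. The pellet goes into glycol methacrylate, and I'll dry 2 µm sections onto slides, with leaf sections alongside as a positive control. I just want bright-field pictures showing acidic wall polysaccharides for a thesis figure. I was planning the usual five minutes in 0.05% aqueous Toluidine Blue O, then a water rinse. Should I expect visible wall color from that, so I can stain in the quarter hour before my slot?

Toluidine Blue O binds accessible acidic groups, and pectin-containing walls usually turn pink to purple. Glycol methacrylate admits aqueous stains without resin removal, and five minutes at 0.05% is an ordinary treatment for 2 µm sections. The question is whether anything in the trichome preparation changes that expectation.

If the trichomes came out blank beside well-stained leaf sections, the obvious suspects would be dye exclusion and pectin loss. The cuticle can keep aqueous dye out of an intact trichome, but sectioning exposes the wall directly, so that barrier does not apply. EGTA removes calcium and loosens pectin, which helps release the trichomes, and it may extract some. However, gentle chelation is unlikely to strip the acidic polymers from the full thickness of these substantial walls, where calcium bridges are not the only thing holding them. The carboxyl groups that remain can still bind dye. Free EGTA and gradient medium should be largely washed away during fixation, dehydration and infiltration. A bad stain solution would show itself in the leaf sections you already have.

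If the walls came out colored, the alternatives would be resin background or binding to something other than polysaccharide. Glycol methacrylate generally retains little color after a water rinse, and any haze would extend beyond the cell outlines. Stained cell contents lie inside the wall, while lignified or phenolic regions tend toward blue-green. Pink-purple wall color is therefore reasonable evidence of acidic polysaccharides for an illustrative figure, which does not depend on measuring their native abundance.

Yes, you should expect visible wall color, although its shade and strength may differ from those in the leaf. With the sections already dried onto slides, five minutes of staining, a rinse and mounting fit into a quarter of an hour. Book the microscope and stain as planned.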